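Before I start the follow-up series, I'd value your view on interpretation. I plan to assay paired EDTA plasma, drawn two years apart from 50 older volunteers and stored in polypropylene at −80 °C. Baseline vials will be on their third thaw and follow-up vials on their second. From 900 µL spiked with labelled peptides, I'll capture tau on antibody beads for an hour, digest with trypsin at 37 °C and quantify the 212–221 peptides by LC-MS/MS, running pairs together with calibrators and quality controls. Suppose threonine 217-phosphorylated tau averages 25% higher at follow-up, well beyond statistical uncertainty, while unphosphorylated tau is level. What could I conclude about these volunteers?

If the 25% rise were false, the cause would have to track the visit while escaping the controls. Running pairs together removes batch drift, and calibrators and quality controls check the assay, but none of these records what happened in a vial before spiking. Baseline samples have had one more thaw and two more years in storage, so selective loss of phosphorylated tau from them would look like a later increase.

Level unphosphorylated tau argues against general degradation, aggregation or adsorption, which should affect both forms. It does not exclude dephosphorylation, because the phosphorylated form is a small minority and its conversion would barely enlarge the unphosphorylated pool. To explain the result, however, the extra thaw and storage would have to remove 20% of the phosphorylated form. That is unlikely. EDTA suppresses metal-dependent phosphatases, chemistry is extremely slow at −80 °C, and plasma tau phosphorylated at this site generally tolerates a few thaws. Measuring a short tryptic peptide also makes the assay fairly insensitive to unfolding. A rough expectation for one additional ordinary thaw is a change of a few percent at most.

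The labelled peptides also cannot fully report on antibody capture or digestion of the native protein. Those steps are shared within each pair, though, so their errors should add scatter without consistently favouring the follow-up vial.

The supported conclusion is that circulating threonine 217-phosphorylated tau really rose in this group, by about 25% on average over two years, both in concentration and relative to unphosphorylated tau. That selectivity argues against a simple fall in renal clearance, which would tend to raise both forms. It is consistent with developing amyloid-associated Alzheimer's pathology in at least some volunteers, but it does not establish a diagnosis, cognitive decline or a rise in everyone. The individual paired changes will show whether a subset drives the average.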